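A calcium dye has one job, which is to sit in the cytosol and report the calcium there. Cultured locust neurons quickly expel several common dyes or pack them into internal compartments, so healthy cells can seem unresponsive. You can load plenty of a reagent and still have very little where it counts.

Now try a prediction.

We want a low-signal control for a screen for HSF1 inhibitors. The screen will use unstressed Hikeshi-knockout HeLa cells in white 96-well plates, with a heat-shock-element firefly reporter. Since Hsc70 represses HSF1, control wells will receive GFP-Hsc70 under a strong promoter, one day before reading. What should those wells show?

Notice that we've arranged the supply and taken the distribution for granted. Anything that collects in the wrong part of a cell will seem weaker than it is. Our dye, so to speak, is Hsc70, and it belongs in the nucleus with HSF1. The neuron removes its dye, whereas these cells lack the carrier, Hikeshi, that brings the chaperone in.

You might therefore guess that nothing changes. In fact, expect brighter wells. You couldn't get that from the analogy; it's a particular finding in these cells. Firefly luciferase is an unstable cytoplasmic client of Hsc70, and the extra chaperone may keep it working longer. Our supposed floor would lie above the untreated signal, spoiling every inhibition score.

A strong promoter is no substitute for Hikeshi. Build the control from Hsc70 with a classical nuclear localization signal, which enters independently. Titrate it next to untargeted and export-tagged versions, and look at where the GFP goes. Then choose a dose that lowers both luminescence and endogenous HSPA1A and DNAJB1 transcripts, and put that on your screening plates.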